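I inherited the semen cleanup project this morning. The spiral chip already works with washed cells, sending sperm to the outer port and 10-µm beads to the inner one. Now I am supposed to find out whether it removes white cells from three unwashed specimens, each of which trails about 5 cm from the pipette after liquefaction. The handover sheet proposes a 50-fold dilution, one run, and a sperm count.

That count would fool me. With semen this stringy, most large beads can shift outward despite dilution while sperm behave perfectly. Surviving gel may displace them, though that is unproven. I'll add beads and feed the outer output back through for four passes at unchanged flow, discarding each inner output. I should expect the first one or two just to condition the fluid, so I won't quit early. I'll count beads every round, watch for their return to the inner wall, and then check real white cells.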